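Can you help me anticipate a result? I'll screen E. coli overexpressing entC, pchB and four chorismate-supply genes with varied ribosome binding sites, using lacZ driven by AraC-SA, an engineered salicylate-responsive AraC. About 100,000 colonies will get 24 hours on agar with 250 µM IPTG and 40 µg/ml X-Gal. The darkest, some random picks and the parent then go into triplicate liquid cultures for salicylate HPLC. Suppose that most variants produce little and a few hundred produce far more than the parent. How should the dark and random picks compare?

The obvious expectation is that the dark picks will make much more salicylate. A few hundred strong producers among 100,000 colonies is roughly 0.3%, so random picks will almost always miss them, whereas choosing by colour should concentrate them.

That could be undone if AraC-SA also responded to chorismate or isochorismate, making colonies with a blocked pathway look productive. However, these intermediates would have to activate it strongly enough to rival salicylate in your best producers. Both are non-aromatic dicarboxylates with a bulky enolpyruvyl group, making them unlikely substitutes in a pocket selected for a small, flat aromatic acid. They are also consumed by PchB or native enzymes, while salicylate accumulates. Any occasional false positive would be exposed by your HPLC step.

So the straightforward expectation holds. The dark picks should average far more salicylate than the random picks, with many beating the parent, while most random picks will produce little. Colour saturates, so use the triplicate HPLC titres to rank the winners.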